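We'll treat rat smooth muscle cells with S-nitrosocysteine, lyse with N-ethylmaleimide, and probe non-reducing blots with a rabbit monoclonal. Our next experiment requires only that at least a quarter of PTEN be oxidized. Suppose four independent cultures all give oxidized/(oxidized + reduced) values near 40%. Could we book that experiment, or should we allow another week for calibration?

Most people would ask about oxidation after lysis inflating the figure, but your alkylator guards against that.

Your measurement does rely on one probe seeing different forms, and a probe that reads only one small site can leave some forms undercounted. Short PCR targets, for instance, miss papillomavirus integrations that break the genome outside them. Similarly, S-nitrosocysteine can yield PTEN that a monoclonal detects poorly, probably because its epitope is hidden.

That may well happen in your samples, but consider the direction. Restoring unseen oxidized protein to both numerator and denominator can only raise the fraction. You need a minimum of 25%, and your reading would already exceed it. Use the ordinary ratio, report it as a lower bound with the spread among cultures, and book the experiment without the extra week.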